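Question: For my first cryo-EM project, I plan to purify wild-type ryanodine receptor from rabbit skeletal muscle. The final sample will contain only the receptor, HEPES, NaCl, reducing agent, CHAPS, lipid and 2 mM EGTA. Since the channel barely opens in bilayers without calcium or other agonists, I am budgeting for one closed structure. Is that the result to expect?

Best answer: You are carrying a prediction from one medium into another, and an additive that bathes a protein in large excess can bias its conformation. CHAPS preparations do seem to favour opening, probably through the detergent itself.

To overturn your prediction, however, that bias needs help, such as an activating compound or a mutation that weakens the closed state. A gain-of-function receptor can be silent in resting bilayers yet largely open on the grid, which is why mutant work calls for mildly stimulated recordings and a matched control.

Yours is wild type, with calcium chelated and no activator added, and it stays closed under just those conditions. Expect a dominant closed class, keep your budget and process the data as usual.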